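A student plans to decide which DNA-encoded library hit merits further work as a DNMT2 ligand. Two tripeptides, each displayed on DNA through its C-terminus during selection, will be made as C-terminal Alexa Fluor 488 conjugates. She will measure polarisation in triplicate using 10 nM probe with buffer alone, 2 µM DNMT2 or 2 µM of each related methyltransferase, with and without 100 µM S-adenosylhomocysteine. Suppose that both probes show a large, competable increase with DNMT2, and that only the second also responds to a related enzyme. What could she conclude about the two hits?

She could conclude that both hits, as fluorescent conjugates, bind DNMT2 without their DNA tags and are displaced by S-adenosylhomocysteine (SAH). The first is selective among the enzymes tested at 2 µM and is the better one to take forward. The second is a real binder that also recognises a related methyltransferase.

A small fluorescent peptide tumbles quickly and gives low polarisation. When it binds a much larger protein, it tumbles more slowly and polarisation rises. With protein in 200-fold excess over probe, the fraction bound depends on protein concentration and affinity, so a large increase suggests a dissociation constant of roughly low micromolar or tighter. Placing the dye at the C-terminus is sensible, because that position already tolerated a linker and DNA during selection.

Could the dye, or general stickiness, be responsible for the signal? It would have to produce binding that favours DNMT2 and is reversed by SAH, which is unlikely here. Alexa Fluor 488 is hydrophilic, the peptides were selected without it, and nonspecific adsorption should not be relieved by a small cofactor product. The probes also carry the same dye yet differ across the panel, which points to recognition governed by the peptides. Protein at 2 µM is far too dilute to raise polarisation appreciably through viscosity.

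Competition by SAH is consistent with binding at the cofactor pocket or at a site coupled to it. That pocket is conserved among related methyltransferases, which makes the second hit's cross-reactivity unsurprising and the first hit's discrimination valuable.

She should therefore prioritise the first tripeptide. The natural next steps are protein titrations to put numbers on its affinity and selectivity, and a methylation assay to learn whether the unlabelled peptide inhibits DNMT2.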